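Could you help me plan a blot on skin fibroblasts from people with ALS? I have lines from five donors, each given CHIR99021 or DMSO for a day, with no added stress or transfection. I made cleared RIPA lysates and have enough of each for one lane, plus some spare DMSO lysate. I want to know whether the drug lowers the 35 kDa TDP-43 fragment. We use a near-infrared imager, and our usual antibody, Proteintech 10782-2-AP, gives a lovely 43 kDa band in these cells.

Order the mouse monoclonal Abcam ab57105 before you thaw those samples. Your polyclonal can give an excellent full-length band while failing to show the fragment at resting levels, even though its immunogen overlaps that part of the protein. GSK3 inhibition can lower the fragment by more than half in neural cell lines. If your fibroblasts respond similarly but the control band is invisible, you will spend your only lanes on a false negative.

The evidence for this choice is thin, other labs have had mixed results, and fibroblasts may differ, so the plan begins with a check.

1. Run the spare DMSO lysate on duplicate strips and probe one with each antibody, using the matching secondary. You need a 35 kDa band that would still be measurable at well under half its strength. If it is absent, question the antibody first. A longer exposure also raises background.
2. If you can grow more cells, confirm that TDP-43 knockdown weakens the band. A caspase product should also rise with staurosporine and fall with Q-VD-OPh.
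3. Load equal protein from each donor pair side by side on a 4–12% gel, wet-transfer to PVDF and block.
4. Provided it passed your pilot, apply ab57105 at 1:1,000 overnight at 4°C, followed by a near-infrared anti-mouse secondary. Detect a loading control in the other channel.
5. Take one scan with the 43 kDa band unsaturated and a brighter one for the fragment. Measure each band from raw data in which it is unsaturated, and make sure the upper band does not bleed into the lower box.
6. Subtract local background. Calculate full-length/loading control, fragment/loading control and fragment/full-length, and divide each by that donor's DMSO value.

If both fragment ratios fall, a normalisation artefact is unlikely. Describe that outcome as less soluble fragment, because reduced cleavage, faster removal and aggregation could all produce it.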